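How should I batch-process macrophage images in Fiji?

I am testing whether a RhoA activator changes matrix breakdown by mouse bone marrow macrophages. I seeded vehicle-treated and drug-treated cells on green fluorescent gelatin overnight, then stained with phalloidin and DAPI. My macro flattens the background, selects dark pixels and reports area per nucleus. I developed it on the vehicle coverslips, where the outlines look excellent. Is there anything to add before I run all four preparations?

Open the unprocessed images of the drug-treated cells first. Activating RhoA can increase contractility, and cells that pull harder may rip a coating that vehicle cells leave in place. Your macro would call the exposed glass digestion. Since real digestion may occupy very little of a field, one rip can rival the entire signal, making an inhibitory drug look inactive or stimulatory.

I would work in this order:

1. View raw gelatin beside phalloidin for every condition. If there are no folds or rips anywhere, run your macro as planned.
2. Otherwise, write down scoring rules and apply them to coded files. Digestion usually gives dark spots without bright rims, often near actin puncta. A crisp gap next to bright, crumpled gelatin suggests tearing, particularly near strong stress fibers. A gap outside a cell is not automatically a digestion trail.
3. Draw around tears and folds, and omit them from both the background estimate and the degradation mask. A size cutoff is unreliable because digested spots merge.
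4. Set one threshold from intact coating and obvious digestion. For each coverslip, divide digested area by nuclei, using the same retained regions for both.
5. Also give the percentage of cells with actin puncta, here podosomes, over digested spots.
6. Report torn area and the fraction of cells excluded per condition. Compare results with and without exclusion across your four preparations, since you may be discarding the strongest responders.

These rules rest on visual observation and reasoning and have not been validated. You can test them with the metalloprotease inhibitor GM6001, which should suppress metalloprotease digestion while leaving rips. If ripping dominates, try a shorter incubation or stronger crosslinking for all groups. Wherever you cannot distinguish the two kinds of gap, report the condition as unquantifiable.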